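A plant transport assay is meant to reveal whether a protein carries a compound into cells or out of them. Cells, however, attach sugars to phenolic compounds and store them. An exporter can empty that store while raising the free compound inside, so measuring only the free form makes it look like an importer.

Photoelectron spectroscopy times the steps by which an excited molecule relaxes, using light to knock out electrons. An intermediate can give no signal, possibly because the light lacks the energy to ionize it, and the sequence then seems too quick. In both methods, material occupies a form that the measurement leaves out of the accounts.

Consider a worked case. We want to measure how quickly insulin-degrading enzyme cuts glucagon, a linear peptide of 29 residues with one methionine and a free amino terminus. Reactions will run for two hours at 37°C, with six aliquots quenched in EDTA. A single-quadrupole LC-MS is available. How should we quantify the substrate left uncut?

"Uncut" describes a family of molecules, whereas an ion channel selects one member. Oxidized glucagon would lie outside the parent's channel, like the sugar-linked store or the silent intermediate, and proteolysis would appear too fast. No second instrument is needed here, though, because this one can see the other forms if told to look.

Oxidized full-length peptide must count as uncleaved. It can reach nearly half the total in two hours when Elabela is incubated with neprilysin. For glucagon this is only a suspicion, so inspect full scans of the first and last aliquots for ions 16/z and 32/z above the parent, where z is the charge. If they are appreciable, record them in every aliquot, since an enzyme-free control may oxidize differently. Integrate each at its own retention time, add the unmodified area, divide by a stable internal standard, and compare with time zero.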